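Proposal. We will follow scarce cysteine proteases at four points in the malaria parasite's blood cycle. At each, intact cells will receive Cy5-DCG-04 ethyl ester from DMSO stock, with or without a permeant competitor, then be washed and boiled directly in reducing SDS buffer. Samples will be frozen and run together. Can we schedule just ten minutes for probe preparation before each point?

Review. One might fear that proteolysis during storage will distort the early samples, but boiling in SDS before freezing deals with that.

The schedule does assume that a reagent carrying a delivery group needs no advance processing. That assumption can fail when nothing is available to remove the group. In detergent extracts, this ester can label mostly nonspecific bands, probably for want of the free carboxylate, and an hour's hydrolysis in dilute NaOH is worth scheduling.

Here, though, labelling takes place in intact cells. The ester helps the probe enter, and the cells' esterases remove it. Converting it beforehand would sacrifice that help, so the ester is the preferred form.

Ten minutes is enough. Thaw and dilute the stock at each point, keep the labelling time constant, and compare the competed bands at equal loads.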